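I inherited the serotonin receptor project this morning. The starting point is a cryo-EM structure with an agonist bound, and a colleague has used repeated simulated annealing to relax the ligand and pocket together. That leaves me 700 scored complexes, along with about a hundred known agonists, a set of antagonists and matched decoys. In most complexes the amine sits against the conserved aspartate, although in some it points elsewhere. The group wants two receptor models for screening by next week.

My instinct is to delete everything that misses the aspartate. But I will remove the agonist before screening, and a strange pose might leave a useful cavity. A faithful pose might only tailor the site to one scaffold. Starting from cryo-EM changes neither possibility.

So I need variety, followed by a test. I'll shortlist about 25 on equally weighted, normalized docking and protein-quality scores, then fingerprint their interactions by residue and type. Hierarchical clustering on Jaccard distance, 1 − (shared interactions / interactions in either), cut near 0.6, gives me groups to adjust. Each sends its best scorer forward, including groups of one and those without the salt bridge.

I'll dock my known compounds and decoys into those and the unrefined structure, taking the best of three runs. Then I'll compare early agonist recovery against decoys and antagonists separately, and inspect each scaffold at 1%, 5% and 10%.

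I can't assume odd poses will win, and the evidence for trying them is narrow. I'll withhold some agonists to check my picks. The original structure stays if it does best.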